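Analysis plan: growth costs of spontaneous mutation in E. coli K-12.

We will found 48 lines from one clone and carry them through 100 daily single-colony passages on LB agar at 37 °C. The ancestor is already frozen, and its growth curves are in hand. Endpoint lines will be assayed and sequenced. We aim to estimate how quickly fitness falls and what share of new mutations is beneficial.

**Sampling.** The estimate depends above all on which cells found each passage. Touching one part of even a random colony imposes selection. Repeated center picks produce slower, more stress-resistant lines and exaggerate the decline, whereas edge picks mask some of it. We will therefore propagate from mixed whole colonies.

1. We will mark each plate before inoculation and use the isolated colony closest to the mark.
2. At 24 hours, we will collect that colony completely, including the rim and avoiding its neighbors.
3. We will vortex it in 1 mL of sterile phosphate-buffered saline until it is free of clumps.
4. We will plate promptly, at a dilution shown in a pilot to separate colonies well.
5. Every tenth passage, dilution plating will give the viable cells per colony, N.

**Estimation.** Each passage represents approximately log₂N generations. Fitness change will be divided by total generations, since a smaller loss per passage could merely reflect fewer doublings.

**Remaining selection.** Faster mutants still gain during colony growth. Beneficial mutations may be over-represented by about a fifth to a third, more in large colonies, and harmful ones under-represented. These figures depend on the model, and the excess could approach twofold.

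We will simulate growth to our measured N, draw one founder at random, and repeat for 100 passages, with and without mutations that affect growth. Mean fitness, variance among lines, and the fraction of lines fitter than the ancestor will be compared with our observations. Because several pairings of mutation rate and beneficial fraction may fit, we will report the compatible range and take mutation counts from sequencing.

**Deviations.** Any line picked from a single region will be reported with that region named, and its heat and ethanol survival compared with the ancestor's. The genetic basis of the positional effect, and its size under our conditions, remain unknown.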